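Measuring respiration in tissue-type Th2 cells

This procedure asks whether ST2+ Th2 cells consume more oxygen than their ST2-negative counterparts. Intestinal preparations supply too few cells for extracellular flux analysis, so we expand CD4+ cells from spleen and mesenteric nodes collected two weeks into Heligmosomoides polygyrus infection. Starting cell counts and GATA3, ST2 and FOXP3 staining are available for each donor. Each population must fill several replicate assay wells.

1. Use uncoated plates and withhold anti-CD3/CD28. These Th2 cells are already primed. Conventional restimulation cuts both the share and yield of ST2+ cells, even alongside IL-33, and can leave too few to assay.
2. Seed total CD4+ cells at 0.5 million/mL in complete RPMI. Preselecting for ST2 would discard cells that acquire it later.
3. Give 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days. This pair induces the tissue-resident-like state without IL-4 or anti-IFN-γ.
4. If numbers are limiting, include 25 ng/mL each of TSLP and IL-25, since only the combination helps. Record this, because those cells are less well characterized.
5. Retain normal arginine, about 1.1 mM, and avoid rapamycin and polyamine synthesis inhibitors. Disturbing these pathways impairs development and changes the population you measure.
6. Verify GATA3+ST2+FOXP3− counts in an aliquot. Then sort live ST2+ and ST2-negative Th2 cells, substituting the TSLP receptor for GATA3, because mixed cultures blur bulk readings.
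7. Assay equal viable numbers so that oxygen consumption is comparable.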